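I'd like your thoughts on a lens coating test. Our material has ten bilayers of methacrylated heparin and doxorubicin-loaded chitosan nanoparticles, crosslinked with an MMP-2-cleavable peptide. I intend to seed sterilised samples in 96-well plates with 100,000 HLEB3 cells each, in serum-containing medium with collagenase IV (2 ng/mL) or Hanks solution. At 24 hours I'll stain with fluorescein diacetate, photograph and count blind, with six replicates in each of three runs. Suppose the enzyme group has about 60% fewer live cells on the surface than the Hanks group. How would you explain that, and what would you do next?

Let's trace the intended route first. Collagenase cuts the peptide crosslinks, the layers loosen, and doxorubicin or loaded nanoparticles reach the cells sitting on them. Fluorescein diacetate then marks the attached cells that still have esterase activity and intact membranes.

Could the enzyme remove cells by itself? Tissue dissociation uses roughly 0.1 to 1 mg/mL, and we have 2 ng/mL, at least 50,000 times less. Even allowing for 24 hours of exposure, that is a tiny dose, and serum supplies protease inhibitors, competing protein and attachment factors. Direct digestion is very unlikely to cost us 60% of the cells. The low dose also limits cleavage of the coating, but a thin film contains little crosslinker, and its drug is released directly beneath the cells.

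Now, counting live attached cells is a method built around stable culture plastic. It assumes that the surface stays put, so that missing cells mean death or halted growth. Our surface is designed to loosen, and a softer or eroding film could hold fewer cells even without drug. That could contribute, although shedding most cells would probably require substantial disruption, whereas modest loosening could release an effective dose of doxorubicin. Any release caused by MMP-2 from the serum or cells occurs in both groups and would tend to narrow the gap.

Our likeliest explanation is therefore enzyme-triggered doxorubicin release, reducing survival and growth on the coating. Next we would test the same film with drug-free nanoparticles, with and without enzyme, where we expect little difference. We would also measure doxorubicin in the medium and add a dead-cell stain that includes the floating cells, choosing a dye spectrally clear of the drug. Since collagenase IV is a bacterial preparation, we would then use active human MMP-2 and a non-cleavable linker control before calling the coating MMP-2-responsive.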